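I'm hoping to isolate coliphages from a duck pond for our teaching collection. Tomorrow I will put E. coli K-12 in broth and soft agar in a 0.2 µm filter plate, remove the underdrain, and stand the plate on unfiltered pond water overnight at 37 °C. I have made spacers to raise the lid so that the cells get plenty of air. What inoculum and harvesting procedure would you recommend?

The raised lid matters more than the inoculum. Pond water will not reliably replenish uncovered wells, so you risk weak broth titres and nothing from agar. Discard the spacers and close every well with adhesive PCR film. Enrichment proceeds with restricted air, and phages need no wicking to cross the membrane.

Seed about 10^5 CFU/mL in broth and 0.5% agar, both with 1 mM CaCl2. Rub the film onto each rim, sparing the membranes. Set the plate on the water in a covered tray wrapped with Parafilm, shake gently for an hour, and leave it overnight.

Next morning, check for shrinkage, which would make negatives unreliable. Stir 100 µL of phage buffer into each agar well, spin the enrichments through a new, intact filter plate at 2,000 × g for 10 minutes, and plate for plaques.

Covers have been compared only narrowly, so rehearse with a known coliphage at 10^6 PFU/mL in the tray. Host-free wells should approach that titre, and seeded wells should far exceed it.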